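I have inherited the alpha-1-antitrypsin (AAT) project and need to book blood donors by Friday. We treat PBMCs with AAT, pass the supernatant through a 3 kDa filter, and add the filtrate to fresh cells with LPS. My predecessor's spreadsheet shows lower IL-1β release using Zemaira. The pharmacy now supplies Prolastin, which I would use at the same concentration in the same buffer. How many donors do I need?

I should expect roughly zero suppression, so extra donors are unlikely to help. The effect tracks AAT's free Cys232 thiol. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor, and matching buffers won't uncap it. ATP-triggered assays offer no reassurance, because their ranking runs the other way. Before booking anyone, I'll assay both lots fluorimetrically after buffer exchange and divide blank-corrected thiol molarity by protein molarity. The evidence is thin, so I'll pilot both within donors. If Prolastin is inactive, it becomes my comparator, and I'll size the cohort using thiol-rich material.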